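A materials chemist would assume that weight lost on heating polymer-coated nanotubes in oxygen, less a bare-tube blank, is polymer. I read that with polyamine coatings this overshoots, probably because the tubes burn early along with their coat. My general note is that a reference lacking the second contributor cannot correct for it.

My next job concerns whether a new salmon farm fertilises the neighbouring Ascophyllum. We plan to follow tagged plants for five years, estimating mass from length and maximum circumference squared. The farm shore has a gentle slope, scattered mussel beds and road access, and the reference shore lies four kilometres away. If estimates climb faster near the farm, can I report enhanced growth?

Again a bulk quantity is being assigned to one ingredient, which will be credited with whatever accompanies it. Girth is my weight loss, mussels caught among shoots are my burning tubes, and cleaned calibration plants are my inadequate blank. Heavier settlement near the farm would look like fertilisation, so I couldn't make the claim.

The chemist can sacrifice a sample for a more specific analysis. I need my plants whole, and parting shoots tied by byssus snaps them. On both shores I'll therefore record length and circumference 2–3 cm above the holdfast, at constant tape tension. I'll calibrate their product on about 200 plants from outside the plots, accept a looser fit than maximum girth gives, and compare plot totals.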